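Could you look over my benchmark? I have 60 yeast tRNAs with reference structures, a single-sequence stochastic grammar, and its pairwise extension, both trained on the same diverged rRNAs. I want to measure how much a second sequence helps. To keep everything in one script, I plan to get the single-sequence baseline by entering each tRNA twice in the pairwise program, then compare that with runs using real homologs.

Get your baseline from the actual single-sequence grammar. Your pairwise model may have learned that conservation signals pairing, so duplicates, conserved throughout, can attract false pairs. Expect unchanged sensitivity but up to roughly ten points less positive predictive value (PPV), which would exaggerate the homolog's benefit.

Fold each tRNA alone, duplicated, and with a 55–80% identical homolog. Score only the target, reporting sensitivity (correct/reference pairs) and PPV (correct/predicted pairs). Evidence across grammars is limited, so check yours: if duplication raises sensitivity/PPV while sensitivity holds steady, it overcalls.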